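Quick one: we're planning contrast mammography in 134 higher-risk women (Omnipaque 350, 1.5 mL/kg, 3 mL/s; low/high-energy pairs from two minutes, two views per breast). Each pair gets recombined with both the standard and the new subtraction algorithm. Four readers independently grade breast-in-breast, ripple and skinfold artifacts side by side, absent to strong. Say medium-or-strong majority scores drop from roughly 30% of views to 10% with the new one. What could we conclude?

I start with what is being compared. Both algorithms receive the same exposures, so dose, contrast timing, compression and patient movement are identical. A difference in the recombined images therefore comes from the processing. With about 536 views, the change is from roughly 160 affected views to 54, which is large even allowing for four views coming from each woman.

My first question is whether the new algorithm could look cleaner simply because it suppresses everything, including iodine. To explain a two-thirds reduction that way, it would need to flatten the image substantially, which should also be noticeable in enhancing vessels, parenchyma and lesions. These artifacts have physical causes separate from iodine uptake, chiefly scatter and thickness variation for breast-in-breast, slight motion for ripple, and local thickness changes and trapped air for skinfolds. Correcting them need not sacrifice iodine signal, so wholesale suppression seems unlikely. A subtle loss of faint enhancement is something these grades don't measure, but it would limit a claim about detection without undoing the artifact result.

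I also wonder whether side-by-side viewing exaggerates the gap, since readers may recognise the new look and favour it. That could move some borderline scores from medium to weak. Explaining the whole result would require most of four independent readers to shift about a hundred views across that threshold with no real improvement. I think that is unlikely, although the exact size of the benefit may depend on the viewing format.

I would conclude that the new algorithm substantially reduces reader-visible artifacts with this system and protocol, by about 20 percentage points, or two-thirds in relative terms, for medium-or-strong scores. I would report the three artifact types separately, since they may not benefit equally. Claims of preserved lesion visibility, better cancer detection or fewer recalls would need their own endpoints, starting with lesion conspicuity and contrast-to-noise measurements on these same image pairs.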